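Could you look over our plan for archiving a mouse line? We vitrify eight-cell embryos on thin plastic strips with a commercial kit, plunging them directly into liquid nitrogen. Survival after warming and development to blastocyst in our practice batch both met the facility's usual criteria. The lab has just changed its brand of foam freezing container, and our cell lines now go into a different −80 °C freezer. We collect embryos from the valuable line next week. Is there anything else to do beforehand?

You can go ahead with your established protocol. A new foam container or freezer matters when it sets the cooling rate of a slowly frozen sample. In that case you would record the temperature inside a dummy vial and follow thawed cells for several days, since early survival can conceal injury. Whoever banks your cell lines should do that.

Your embryos go directly into liquid nitrogen, so neither piece of equipment controls their cooling. Vitrification relies on concentrated cryoprotectant and very rapid cooling and warming to avoid ice, and a target of 1 °C/min does not apply.

Next week, select embryos with good morphology and follow the kit's exposure times and temperatures exactly. Load them in the specified minimal volume, plunge promptly, and keep the strips submerged during transfer to storage. Label each carrier and divide the archive between two tanks if possible. Finally, warm a small sample and apply your facility's normal acceptance checks, keeping the live colony until the archive has passed.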